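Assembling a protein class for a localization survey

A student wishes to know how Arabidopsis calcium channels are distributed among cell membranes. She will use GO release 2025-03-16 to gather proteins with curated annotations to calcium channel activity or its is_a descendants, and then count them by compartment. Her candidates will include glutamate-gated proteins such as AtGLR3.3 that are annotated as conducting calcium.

Glutamate-gated channels cause trouble when the class sought is amino acid transporters. This release wrongly links their term, GO:0004970, to that class, although glutamate only opens them, and the branch must then be excluded.

The student's class, however, is defined by the passage of calcium. A channel that conducts calcium belongs whatever opens it, and removing it would discard a true member. She should propagate the curated annotations as usual, keep the calcium-conducting glutamate-gated channels, and count the proteins in each compartment.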